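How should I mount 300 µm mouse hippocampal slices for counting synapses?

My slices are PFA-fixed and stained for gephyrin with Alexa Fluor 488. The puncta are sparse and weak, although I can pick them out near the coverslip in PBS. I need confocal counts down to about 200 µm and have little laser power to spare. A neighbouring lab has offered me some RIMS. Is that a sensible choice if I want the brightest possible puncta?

I would start with OPTIClear, because it contains much less iohexol. Iohexol, sold as Histodenz, makes up about 80-88% w/v of RIMS, and it suppresses fluorescence from xanthenes, the dye family to which Alexa Fluor 488 belongs. The higher its concentration, the weaker your puncta become. Bright labels tolerate this, but yours may slip below the counting threshold.

Switching to another iodinated contrast agent will not avoid the problem. Nor is antifade a likely cure, as accelerated bleaching does not seem to be responsible. OPTIClear cuts iohexol to 32% and still achieves a refractive index of 1.47-1.48, using 2,2'-thiodiethanol (TDE) to match lipid-rich regions and N-methylglucamine to help penetrate dense protein.

1. Combine 2.05 mL TDE, 3.2 g iohexol and 2.0 g N-methylglucamine with a little water. Once dissolved, titrate to pH 7-8 with HCl and top up to 10 mL.
2. Take reference images of expendable slices in PBS.
3. Put each washed slice in one candidate medium, including the borrowed RIMS. Allow at least three tissue volumes and roughly six hours at 37 °C with gentle shaking.
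4. Mount in the soaking solution and revisit the same puncta promptly, without touching laser power or gain.
5. Work out retention as (puncta minus background) in medium over (puncta minus background) in PBS. Stay near the surface, where clearing is least able to disguise a loss.
6. Check puncta against background at 200 µm, and repeat both measurements after your usual imaging delay.
7. Adopt the brightest option that reaches 200 µm, and standardise the immersion time. Move finished slices to PBS, since prolonged immersion costs signal.

Even OPTIClear leaves this dye dimmer than buffer does. Its benefit for sparse puncta is inferred mainly from dye tests and human brain tissue, so do run the check. For future staining, consider Alexa Fluor 647, a non-xanthene that also avoids much autofluorescence.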